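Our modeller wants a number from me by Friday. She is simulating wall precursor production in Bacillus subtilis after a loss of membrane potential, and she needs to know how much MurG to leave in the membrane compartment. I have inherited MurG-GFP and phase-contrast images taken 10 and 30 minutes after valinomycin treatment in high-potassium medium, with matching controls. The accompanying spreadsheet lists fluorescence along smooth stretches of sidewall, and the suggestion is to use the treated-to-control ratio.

That ratio would count MurG that has moved along the membrane as released, and the model would then predict a precursor shortage from a false premise. Valinomycin clusters fluid domains, and MurG apparently stays bound within them, so the sidewall can dim while large foci brighten.

I will return to the images, drop cells that have lost phase density, and score large foci, small foci and cytosolic signal separately. I expect large foci beside surviving small ones, with fewer small ones at 30 minutes. All of those count as membrane-bound. Release would need a rise in cytosolic signal, as nisin produces. Vancomycin also gives large foci but removes the small ones, so the patches themselves do not show wall inhibition.

If the cytosol is unchanged, I will advise leaving MurG on the membrane, noting that this is qualitative evidence. I will confirm depolarization with DiSC3(5) and GFP-MinD. Before she assumes synthesis stops, I will also overlay GFP-MreB frames 30 seconds apart, where unclustered, membrane-bound MreB should still move.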